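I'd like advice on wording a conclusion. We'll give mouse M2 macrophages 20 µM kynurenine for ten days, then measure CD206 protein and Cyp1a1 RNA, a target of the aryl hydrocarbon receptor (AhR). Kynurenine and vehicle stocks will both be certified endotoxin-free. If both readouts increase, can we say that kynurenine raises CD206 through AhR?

Endotoxin is the usual objection, but your stocks take care of it.

My difficulty is that both readouts follow a long exposure to something the cells can metabolize. The original compound may switch on its familiar target while a derivative independently changes the phenotype. The two effects then appear together without one causing the other.

Cyp1a1 would indicate AhR activity, but your macrophages also turn kynurenine into quinolinate. You could be awarding AhR an effect that belongs to that product.

Say only that kynurenine treatment raises both readouts. For CD206, quinolinate is the likelier mediator, through a proposed NMDA receptor/Foxo1/PPARγ pathway, though AhR may contribute. Before naming a receptor, repeat vehicle, kynurenine and 20 µM quinolinate in wild-type and kynureninase-knockout cells, verifying the drop in quinolinate by mass spectrometry. If the knockout stops responding to kynurenine but still responds to quinolinate, conclude that the CD206 rise requires conversion, whatever Cyp1a1 does.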